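A neurobiologist would naturally assume that a tool which works in a one-day experiment will serve for three. Yet a protein fragment used to dislodge the scaffold AKAP9 inside cultured sensory neurons reduces their survival over longer recordings, possibly because it accumulates. Dead neurons sprout nothing, so the fragment seems to block regrowth better than it does.

Parasitologists meet a similar difficulty with hydroxyurea, used to pause cell division in young liver flukes. Days after a long, strong treatment ends, dividing cells remain scarce, perhaps because they have died. A true stem-cell gene can then be rejected for failing to rebound. In both cases, a tool is trusted beyond the exposure that cells are known to tolerate.

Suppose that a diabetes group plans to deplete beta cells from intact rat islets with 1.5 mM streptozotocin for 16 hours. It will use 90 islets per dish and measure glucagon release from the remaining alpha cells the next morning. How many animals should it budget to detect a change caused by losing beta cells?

That calculation must wait, because the plan takes the drug's known preference as a guarantee at an untested dose. The alpha cells, like the neurons and stem cells, must be alive to give the expected response. If they die, low glucagon will be credited to missing beta-cell signals, and more replicates will only make the mistake more precise.

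In cultured mouse islets, 16 hours at 1 mM selectively depletes beta cells, but 1.5 mM kills almost every cell, for reasons still unresolved. For rats, this is grounds for suspicion and gives no threshold. The group should first try vehicle, 0.5, 1.0 and 1.5 mM, then count cells by flow cytometry with a beta-cell marker and viability dye, including those shed into the medium. It should estimate replicate numbers only at a dose that reduces living beta cells while leaving non-beta cells at vehicle levels.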